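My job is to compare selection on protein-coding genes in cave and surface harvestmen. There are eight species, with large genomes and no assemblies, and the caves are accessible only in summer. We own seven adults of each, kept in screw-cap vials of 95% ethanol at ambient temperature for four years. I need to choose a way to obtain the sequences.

I nearly began with a travel budget, purely because these vials were never frozen. That is a verdict on a signal that nobody has tried to measure. Treatments earn their destructive reputations from what they do in general, while a readout may depend on one unusually persistent component.

Splicing biochemists meet this with Empigen. They expect the detergent to remove indirectly bound proteins from RNA, but one complex locks around the RNA so tightly that even its indirectly attached subunit still recovers it.

For me, the years on the shelf are the detergent, and partial transcripts that can be assembled are what might persist. Assuming that there are none could waste a summer underground.

I know that spiders in 95% ethanol can give about 90% of the standard BUSCO gene set after years unfrozen, with thousands of shared single-copy genes. Dehydration is probably responsible. Harvestmen aren't spiders, so I need a trial. With vouchers put aside, I'll blot three animals, grind each whole over liquid nitrogen, and use 900 µl TRIzol with 8 µl glycogen. Then I'll inspect the size distributions and sequence amplified cDNA. If the RNA has lasted, assemblies should approach the spider benchmark, and I'll recollect only species that keep failing.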